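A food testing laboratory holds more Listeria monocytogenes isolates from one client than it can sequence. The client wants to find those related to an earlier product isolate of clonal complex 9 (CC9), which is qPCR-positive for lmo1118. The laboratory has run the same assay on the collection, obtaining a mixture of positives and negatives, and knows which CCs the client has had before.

Question 1. Can the negatives be discarded?

No. Even near-identical members of the product isolate's clone can lack lmo1118.

Question 2. What justifies excluding one?

A clear positive for another CC does. Try the client's commonest CCs first. Calibrate locally with known positives and negatives at similar DNA concentrations, putting cycle threshold cutoffs just above the early true positives. Intermediate values remain unassigned.

Question 3. What should be sequenced?

Sequence the unassigned isolates after confirming their species, plus a spread of CC9 positives, and identify relatives by genome-wide distance.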